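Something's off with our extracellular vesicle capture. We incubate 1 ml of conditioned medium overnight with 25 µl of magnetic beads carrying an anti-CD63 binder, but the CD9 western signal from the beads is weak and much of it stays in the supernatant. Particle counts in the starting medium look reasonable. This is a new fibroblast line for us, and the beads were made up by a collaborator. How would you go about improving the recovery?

I'd first test the beads on medium from a line known to give CD63-positive vesicles, alongside yours, and blot equivalent proportions of input, beads and supernatant for both CD63 and CD9. Use nonreducing sample buffer, since many antibodies to these proteins need intact disulfides.

If CD63 is depleted but CD9 stays behind, the capture is working and your fibroblasts release CD9 vesicles carrying little CD63. That is my best bet with a new line. Use a mixture of anti-CD9, anti-CD63 and anti-CD81 beads for broader recovery.

If both markers remain in your supernatant but the control works, you are probably short of capacity. Try 25, 50 and 100 µl of beads with end-over-end mixing, or offer less medium. Recapturing the supernatant with fresh beads is a quick check, as a second similar yield suggests saturation.

If the control fails too, suspect the beads. Ask your collaborator how much binder was coupled and how, and compare with commercial beads. If they rely on streptavidin, free biotin in the medium may interfere, so exchange the sample into PBS.

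Keep detergent out of the binding and washes, and lyse directly on the beads in SDS buffer. Count unconditioned medium too, because serum particles can make a poor harvest look reasonable. If you just need total vesicles, concentrate on a 100 kDa filter and use size exclusion.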